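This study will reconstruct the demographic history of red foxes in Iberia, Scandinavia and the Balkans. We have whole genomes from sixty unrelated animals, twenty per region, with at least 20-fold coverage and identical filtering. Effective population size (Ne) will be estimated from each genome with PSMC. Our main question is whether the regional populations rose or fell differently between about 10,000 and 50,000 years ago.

We will select time intervals individually for each fox after running `-p "4+25*2+4+6"`, `"2+2+25*2+4+6"` and `"1+1+1+1+25*2+4+6"` under otherwise constant settings. Splitting the first interval for all animals would be unsafe, because it can eliminate a false peak from one genome while adding one to another. The unsplit run serves as the control for that possibility.

On overlaid plots, recent intervals will be scored as their Ne over that of the higher neighbor. The pattern with the lowest maximum will be retained, with the unsplit pattern preferred when all are clean. No validated cutoff exists. Rises across several intervals will carry no penalty, and isolated spikes found under every pattern will be reported as unresolved.

We will examine agreement in older periods and within regions, then bootstrap each retained run. The report will give the rule, each animal's pattern and all alternative curves. Regional differences must recur under one shared pattern.

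Since minimizing spikes is not proven to recover the truth, SMC++ will provide a cross-check. PSMC estimates within about a thousand generations of the present will not be interpreted.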